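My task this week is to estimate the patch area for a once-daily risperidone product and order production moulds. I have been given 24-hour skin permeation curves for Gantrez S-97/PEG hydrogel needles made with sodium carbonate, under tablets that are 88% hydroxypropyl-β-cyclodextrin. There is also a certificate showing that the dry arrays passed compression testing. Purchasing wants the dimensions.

Any area I calculate assumes that this gel is usable with this tablet. Yet concentrated cyclodextrin can leave Gantrez/PEG tips behind in skin, whatever the dry certificate says. How often is unknown, so the order waits while I check. I'll run a full day's wear with our tablets and glucose-substituted controls, alongside citric-acid-crosslinked PVA/PVP, then count truncated needles and examine the unwiped sites microscopically. If Gantrez fails only with cyclodextrin and PVA/PVP stays whole, I'll switch gels and size the moulds from the new pair's own permeation data.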